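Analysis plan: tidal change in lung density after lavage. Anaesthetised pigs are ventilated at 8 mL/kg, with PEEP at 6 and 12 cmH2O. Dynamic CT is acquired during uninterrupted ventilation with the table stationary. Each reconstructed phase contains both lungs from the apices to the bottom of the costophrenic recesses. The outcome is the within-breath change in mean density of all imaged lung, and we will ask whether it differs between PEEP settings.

Motion biases density when tissue enters or leaves the measured region. In a thin fixed slice above a pig's diaphragm, inspiration tends to bring in denser lung from nearer the hila and conceal part of the fall. Reports of that gradient are mixed, so anyone analysing such a slice should check it in adjacent slices.

Here every phase contains both lungs in full. Tissue that moves caudally remains in the measurement, so we will use ordinary subtraction with no displacement correction.

1. We will segment the lungs separately at end-expiration and end-inspiration, inspecting the masks to ensure that collapsed dependent lung is retained.
2. We will exclude large vessels and bronchi by the same criteria in both phases, since inconsistent inclusion shifts the mean.
3. We will calculate inspiratory minus expiratory mean density for each animal at each PEEP.
4. We will compare the settings within animals and give the mean paired difference with its confidence interval.

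The result will be reported directly as the change in whole-lung mean density.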